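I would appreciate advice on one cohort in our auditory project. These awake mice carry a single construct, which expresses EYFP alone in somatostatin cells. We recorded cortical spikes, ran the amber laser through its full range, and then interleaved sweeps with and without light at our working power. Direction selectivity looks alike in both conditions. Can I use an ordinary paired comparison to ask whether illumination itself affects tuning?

Yes. A bright series is a concern when it strongly silences interneurons, which may leave cortex unresponsive and bursty on all later trials. That effect is unquantified and inconsistent across labs, so check light-off activity before and after exposure in animals with an inhibitory opsin. Your mice express only EYFP, which gives the laser no opsin to drive.

Subtract each condition's baseline, set negative responses to zero, and calculate |U − D|/(U + D) from upward and downward responses. Report the paired difference and its confidence interval, accounting for mouse, alongside your routine heating checks.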